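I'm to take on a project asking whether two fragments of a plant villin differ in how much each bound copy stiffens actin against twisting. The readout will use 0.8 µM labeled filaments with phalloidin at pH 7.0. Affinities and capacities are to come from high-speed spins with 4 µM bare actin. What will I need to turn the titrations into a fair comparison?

I need to know how much is bound in the readout mixture, and constants from other conditions don't always tell me. One fragment of cardiac myosin-binding protein C binds dilute, labeled, stabilized actin at about half the expected level, while a longer relative behaves as expected over its effective range. That is known for rabbit muscle actin at pH 8.0, so I must find out for villin. A similar error would halve one fragment's apparent effect per copy.

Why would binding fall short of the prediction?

Nobody knows. Binding may be more complicated than a simple saturation curve. The label or phalloidin might instead weaken binding to dilute actin, though limited evidence suggests they don't matter at the higher concentration. Ignoring ligand depletion in the original fit would err the other way.

I can proceed without the explanation. I'll spin both fragments across their titrations with 0.8 µM actin, matching label, phalloidin, buffer and temperature, in five times the usual volume. I'll check the predictions against those points and compare stiffening at equal measured copies per protomer.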